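Why might a protein be plentiful and still underperform? Cells engineered to make the cystine transporter SLC7A11 tend to import less cystine than cells that naturally carry the same amount. The added copies probably have to compete with other transporters for an escort protein that brings them to the surface.

The DNA-detecting enzyme Cas12a also falls short in company. It finds its target more slowly amid unrelated DNA, probably because it lingers on partial matches, and an enzyme held there is unavailable to the target. In both cases, a rival seems to tie up something the measured process needs.

**Exercise**

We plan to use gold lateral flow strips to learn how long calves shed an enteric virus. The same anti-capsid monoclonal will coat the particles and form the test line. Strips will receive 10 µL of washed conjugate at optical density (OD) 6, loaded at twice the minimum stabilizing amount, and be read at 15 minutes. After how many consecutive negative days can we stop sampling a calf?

**Solution**

The limited resource here is the set of epitopes on each virus particle. Like the other transporters or the decoy DNA, the conjugate can claim what the test line needs, and it has a head start. Late samples, with little virus, would probably be the most completely masked. Shedding would then seem to end early, and additional negative days would only repeat the bias. Unlike decoy DNA, however, this rival also supplies the signal, so removing too much will cost sensitivity.

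With one monoclonal in both roles, more antibody per particle or more conjugate per strip can weaken the line, even after washing. Other laboratories see gains up to OD 4–6, so check before setting a stopping rule. Cross 0.5, 1, 1.5 and 2 times the minimum loading with OD 0.5, 1, 2, 4, 6 and 8, always applying 10 µL. Test blanks and weakly positive fecal extract in duplicate, and keep the strongest stable condition with clean blanks. Measure its detection limit by replicated dilution, then use that strip in a pilot group to decide how many negative days are enough.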